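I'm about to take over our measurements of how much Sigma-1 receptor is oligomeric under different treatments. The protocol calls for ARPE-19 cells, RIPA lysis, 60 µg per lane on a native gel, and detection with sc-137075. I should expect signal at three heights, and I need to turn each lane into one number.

First I need to know which signal is receptor. The highest region will be tempting to call a big complex, but under these conditions it stays in knockout cells, so including it would overstate oligomerization. A single band on a denaturing blot doesn't settle anything about a native one.

I'll put knockout lysate on the same native gel and keep only what disappears. Failing that, I'll make working assignments from BD-1047, which moves signal from the lower region (protomer, P) into the middle (oligomer, O). My number will be O/(O + P).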